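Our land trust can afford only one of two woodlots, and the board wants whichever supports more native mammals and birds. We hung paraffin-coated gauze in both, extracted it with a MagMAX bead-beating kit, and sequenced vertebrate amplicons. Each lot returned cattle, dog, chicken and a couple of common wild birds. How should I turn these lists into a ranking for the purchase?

Resample before ranking, because your workflow can find domestic animals while missing much of the wildlife. Hang more than twelve dry sterile cotton gauze squares per lot for two days, and extract them with DNeasy Blood & Tissue without bead beating. Although less sticky, cotton can yield around twice the taxa, but the gain depends heavily on that kit. Compare wild taxa at equal effort, adding collectors while the accumulation curves climb. This pairing has had little field testing, so check the lists against local sightings, and never treat an undetected species as absent.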